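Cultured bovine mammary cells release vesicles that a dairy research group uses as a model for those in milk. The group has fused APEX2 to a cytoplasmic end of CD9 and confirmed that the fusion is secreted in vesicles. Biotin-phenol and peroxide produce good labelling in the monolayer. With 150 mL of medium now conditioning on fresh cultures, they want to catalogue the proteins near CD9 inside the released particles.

Start from what a streptavidin blot measures. Above background, signal is roughly proportional to vesicles recovered multiplied by biotin tags per vesicle. Isolation controls the first factor, but the second is fixed during the peroxide pulse.

In conditioned medium on the dish, that second factor can be near zero even when the cells label well and the vesicles contain APEX2. High dilution is the proposed explanation. Recovering more untagged vesicles cannot help, so the reaction conditions must change, which means isolating first.

Accordingly, withdraw the untreated medium and clear it at 300 × g for 10 minutes and 2,000 × g for 20 minutes. Ultrafilter to about 15 mL and precipitate with polymer. Expose the undisturbed, unlysed pellet to 500 µM biotin-phenol for 30 minutes, followed by 1 mM H2O2 for one minute. Stop with 10 mM ascorbate, 5 mM Trolox and 10 mM azide before lysis and capture.

This reasoning rests on limited observations in another cell type. Verify it by blotting beside a pellet that received no peroxide.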